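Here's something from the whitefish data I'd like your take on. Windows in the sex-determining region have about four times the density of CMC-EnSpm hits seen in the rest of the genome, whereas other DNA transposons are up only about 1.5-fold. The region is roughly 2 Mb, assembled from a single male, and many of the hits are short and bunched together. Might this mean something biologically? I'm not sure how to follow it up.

It might, but my first bet is a tandem repeat that happens to match part of a CMC-EnSpm consensus. Short, bunched hits are typical of this, and one array can be counted as hundreds of insertions. The general 1.5-fold rise could reflect ordinary repeat accumulation where recombination is low.

Next most likely are segmental duplications carrying a few real fragments, then an assembly problem, since X and Y copies can both be retained in a male. A true local excess of insertions comes last.

I'd check in this order:

1. Plot where the hits fall on their consensus sequences, using the RepeatMasker output. This is the quickest test. If most cover the same short stretch of one or two entries, you probably have a satellite or a faulty library entry. Real insertions should cover varied parts, including the ends and transposase.

2. Make a self dot plot and run Tandem Repeats Finder. Annotate arrays separately, and count copies sharing the same flanks as one insertion that was later duplicated.

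3. Merge fragments and recalculate enrichment as both bases covered and independent copies. Compare against other 2 Mb blocks with similar repeat content and chromosomal position, since fourfold may be unremarkable near centromeres or telomeres.

4. Map the male's reads back. Roughly half depth suggests Y-specific sequence or separately assembled haplotypes, while excess depth suggests a collapsed array. Long reads spanning the clusters would support their structure.

5. Compare the sexes if you can get reads, ideally from 10 to 20 of each. Use normalised depth or k-mer counts, the latter being helpful because salmonid duplicated regions complicate mapping.

If independent insertions remain enriched, look at their divergence from the consensus and whether they are male-specific. Accumulation would more plausibly be a consequence of suppressed recombination than a cause of sex determination. A male-enriched satellite would be worth pursuing too, and might give you a useful sex marker.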